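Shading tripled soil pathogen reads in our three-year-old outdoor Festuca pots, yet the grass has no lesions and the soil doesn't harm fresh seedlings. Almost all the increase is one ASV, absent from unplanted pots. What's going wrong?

Probably only the label is misleading. "Pathogen" means the genus attacks some plant, and my first suspect is a moss parasite such as Eocronartium. Moss colonises old outdoor pots, survives weeding and often likes shade. Absence from unplanted pots doesn't identify the host, since grass also changes moisture and what else grows there. Alternatively, your ASV is a harmless root endophyte, decomposes dead grass, lives on weeds, or causes damage only under stress.

BLAST it against UNITE and GenBank, favouring type material, and check the hosts of its closest matches. See whether it tracks moss cover across all pots, then refit abundance and diversity without it. To locate it, sequence or qPCR moss, surface-sterilised roots, shoots and litter separately. Soil qPCR will show whether it multiplied or merely gained share.

If it matches a grass pathogen or stays ambiguous, isolate it and inoculate seedlings under both shade and full light, measuring biomass. For now, report one fungus responding to shade, with its host unconfirmed and no evidence of disease.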